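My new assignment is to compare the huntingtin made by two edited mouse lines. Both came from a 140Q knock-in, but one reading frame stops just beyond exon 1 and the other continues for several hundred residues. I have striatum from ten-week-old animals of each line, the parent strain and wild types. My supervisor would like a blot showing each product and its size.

Detection is my first concern, because these alleles are expressed weakly. The repeat makes 1C2 tempting, yet it can leave a lane blank when short mutant huntingtin is present. I will confirm that both alleles keep the epitope just past the human proline-rich region, then use mEM48 at an initial 1:50. I need nitrocellulose, as the fragment can disappear from PVDF, and I will keep the stacking gel so that mEM48 can show aggregates too.

I should not promise two different sizes. Both lines may give one exon 1-sized band, through proteolysis or incomplete splicing, and the longer product may never appear. On my 4-12% Tris-glycine gel that band should sit close to 50 kDa, whereas Tris-acetate could put it near 100 kDa. An exon 1 transgenic sample with a matching repeat will mark the spot. Wild type must be clear there, since mouse IgG heavy chain also runs at 50 kDa. Sequencing will establish the truncation sites.

Not every lab sees this pattern, so I will pilot both antibodies and membranes on spare lysate.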